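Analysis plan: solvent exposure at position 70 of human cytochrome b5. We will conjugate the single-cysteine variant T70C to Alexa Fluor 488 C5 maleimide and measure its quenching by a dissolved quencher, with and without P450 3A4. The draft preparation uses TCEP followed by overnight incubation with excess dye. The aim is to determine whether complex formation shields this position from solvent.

Quenching data will be assigned to position 70 only for batches with a verified attachment site. The draft preparation will be replaced, because T70C is mostly a disulfide dimer that persists after TCEP, and overnight exposure to excess maleimide labels amino groups. Protein labeled in that way still reports binding, so a response to P450 will not qualify a batch.

Protein will receive 10 mM DTT for 30 minutes at room temperature. It will be desalted thoroughly to prevent loss of maleimide to DTT, then immediately labeled with fivefold dye for two hours at room temperature.

Three criteria will govern inclusion. First, a nonreducing gel of untreated and reduced, desalted aliquots must show the latter to be essentially all monomer. Second, cysteine-free b5 processed in parallel must carry negligible dye. Third, tandem mass spectra of tryptic peptides, searched for +698.099 and +716.110 Da on cysteine, lysine and the amino terminus, must locate dye only at Cys70.

Weakly labeled batches will be remade after reduction and DTT removal are reviewed. Quenching constants will be calculated for batches that meet all three criteria.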